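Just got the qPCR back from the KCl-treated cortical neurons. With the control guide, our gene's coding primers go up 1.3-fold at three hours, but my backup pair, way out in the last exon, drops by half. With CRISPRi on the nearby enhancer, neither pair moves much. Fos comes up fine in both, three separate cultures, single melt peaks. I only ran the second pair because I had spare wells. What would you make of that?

It looks like KCl shifts your gene towards a shorter 3′ end, and that the shift depends on the enhancer. The coding pair counts all the transcripts, while the distal pair probably sees only those with the long 3′UTR. Their ratio falls to about 0.4 of baseline, which normalisation can't explain. Neuronal activity is known to favour proximal poly(A) sites in some genes, and normal Fos induction says the CRISPRi cells were properly stimulated.

The main alternative is that the enhancer drives a burst of transcription while the long isoform is selectively degraded. A switch to an alternative last exon could also look like this. Either way, the coding primers alone would have undersold the effect.

First, place both amplicons against PolyASite or PolyA_DB and public RNA-seq from KCl-treated neurons, looking for a poly(A) site between them. Then use your remaining RNA for qPCR with one pair just upstream of that site and a second distal pair. Use DNase, random priming and no-RT controls, and check primer efficiencies. Plot the distal to coding ratio for each culture, and test whether its response to KCl differs between guides. Compare the unstimulated samples too, because CRISPRi might already have shifted the baseline.

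If that holds, sequence 3′RACE products to identify the end, watching for false priming at genomic A-rich stretches. A northern or 3′-end sequencing is the fallback if RACE is ambiguous. In the next cultures, collect at 0, 1, 3 and 6 hours, with an intronic pair to follow transcription and a short 4sU pulse before harvest. A shift in newly made RNA favours poly(A) site choice, while a shift confined to older RNA favours decay.

Include a second enhancer guide, and a promoter guide giving partial knockdown, since KRAB silencing can spread from a nearby enhancer. If turning down the promoter leaves the switch intact but both enhancer guides block it, you have a good case that the enhancer controls which isoform gets made.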